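Calipers are supposed to tell you how large a mouse's tumor is. In the cheek, I read, they also grip the muscle around it, so a tiny tumor can register as a sizeable one. Averaging doesn't help, because the muscle is there every time.

My other reading concerned qPCR for locating transgene expression in the thymus. It can flag more cell types than expected, possibly because RNA from the noncoding strand gives the same product. Neither method can tell its target from the company that the target keeps.

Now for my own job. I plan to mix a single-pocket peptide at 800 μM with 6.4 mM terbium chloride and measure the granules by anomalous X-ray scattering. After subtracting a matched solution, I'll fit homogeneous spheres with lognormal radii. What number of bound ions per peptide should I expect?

I too am converting a whole response into the amount of one thing, so anything else that responds will push the estimate upward. Coordinated terbium is my tumor. My muscle is probably spare salt concentrated in the granules, beyond the level that the blank removes. I should expect an inflated number, perhaps tenfold, which would tempt me to imagine binding all over the peptide. That size may differ from one peptide to another.

The fault is the homogeneous sphere, which has nowhere to put metal except on the peptide. I'll add a terbium chloride phase beside the peptide–terbium phase and water, and quote the peptide phase's ratio alone. Two or so would be believable, since spare carboxylates can bind. That ratio times the aggregated peptide concentration must not exceed 6.4 mM. And since I can't image my two pools apart, I'll check against metal and peptide assays of a washed pellet.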